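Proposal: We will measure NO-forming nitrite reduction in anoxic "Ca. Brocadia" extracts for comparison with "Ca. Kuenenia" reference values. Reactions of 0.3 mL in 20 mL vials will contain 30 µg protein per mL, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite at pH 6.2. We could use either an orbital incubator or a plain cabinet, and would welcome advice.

Review: Abiotic nitrite reduction is the usual objection, but pH 6.2 and 1 mM ascorbate should keep it small.

More consequential is that one option adds motion, whose appeal rests on a prediction about gas transfer. Such a prediction can be correct while the measured rate still falls, because the treatment reaches everything else in the vessel too.

For Kuenenia, more headspace raises activity, probably through NO removal, whereas shaking lowers it. The evidence is slender and the cause unknown, so for Brocadia this is only a suspicion. If it holds, the orbital incubator would make a handling loss look like a difference between genera.

I recommend the cabinet, keeping the large headspace and incubating statically for two to four hours at 30 °C in the dark. NO should leave such shallow liquid within minutes. Since the organism is different, first divide one extract into static and shaken replicates, each set with its own enzyme-free blanks, and compare the corrected linear rates. Adopt shaking only if that comparison shows a clear benefit.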